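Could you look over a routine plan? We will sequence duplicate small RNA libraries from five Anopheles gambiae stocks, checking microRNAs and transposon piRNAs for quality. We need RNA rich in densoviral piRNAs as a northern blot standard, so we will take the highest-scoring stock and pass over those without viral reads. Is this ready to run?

You are rejecting candidates because a downstream product is absent. That misleads when the product stands in for something upstream, which can exist without it. Mosquito stocks can indeed carry densovirus while yielding essentially no viral small RNAs, probably because their silencing pathways don't process it. Calling such a stock uninfected would take a direct PCR test.

Here, though, the product is itself what you want. A stock without those piRNAs is equally useless as your standard whether it is infected or not, so a hidden infection cannot change your choice. Go ahead, rank the stocks by normalised 24–32 nt densoviral reads complementary to your probe, and use the richest.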